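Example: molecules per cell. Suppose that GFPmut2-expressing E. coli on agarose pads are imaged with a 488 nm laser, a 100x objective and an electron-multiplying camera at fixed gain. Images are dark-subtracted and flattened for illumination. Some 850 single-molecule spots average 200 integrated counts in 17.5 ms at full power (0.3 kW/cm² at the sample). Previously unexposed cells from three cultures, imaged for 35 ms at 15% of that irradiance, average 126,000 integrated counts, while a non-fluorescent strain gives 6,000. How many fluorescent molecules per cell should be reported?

The camera responds to photons from mature GFP plus whatever else glows in the cell, so I first ask what I would see without GFP. The non-fluorescent strain gives 6,000 counts, leaving 120,000 attributable to GFP. Even if autofluorescence were twice as high in the expressing strain, my answer would move by only 5%.

Next I need the brightness of one molecule under the cell-imaging conditions. Doubling the exposure and using 15% of the irradiance gives 200 × 2 × 0.15, or 60 counts. That assumes proportionality, and I wonder whether full power saturates the fluorophore, which would make my standard too dim and inflate the count. At 488 nm, 0.3 kW/cm² is about 7 × 10²⁰ photons per square centimetre per second. With an absorption cross-section of roughly 2 × 10⁻¹⁶ cm², each molecule is excited about 150,000 times per second. Given a lifetime near 3 ns, it spends only about 0.05% of its time excited, far below saturation. Triplet shelving lasting microseconds at a low yield adds little, and longer-lived dark states would have to occupy a substantial part of the calibration frame to matter. That seems unlikely to be more than a modest correction here.

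Could bleaching hide signal instead? A calibration frame involves roughly 2,600 excitations. At a rough bleaching probability of one in 100,000 per excitation, only a few percent of molecules are lost. The cells receive 30% of that dose and have not been exposed before, so they lose even less. With the gain fixed, the camera's conversion factor cancels.

I am therefore comfortable with linear scaling, and 120,000 divided by 60 gives about 2,000 fluorescent GFPmut2 molecules per cell. I would report that as the mean number of mature, fluorescent molecules, since protein that has not formed its chromophore is invisible to this measurement.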